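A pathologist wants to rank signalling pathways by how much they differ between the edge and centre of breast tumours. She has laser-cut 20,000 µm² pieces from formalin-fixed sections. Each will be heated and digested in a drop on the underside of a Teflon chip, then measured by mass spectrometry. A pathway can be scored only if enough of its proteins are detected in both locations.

Most people would first add dodecyl maltoside (DDM) to prevent adsorption. Consider the balance, however: net gain equals protein rescued minus losses caused by detergent. A hanging drop barely touches Teflon, so the first term is probably tiny. Costs remain, including weakened surface tension, so identifications can fall even at low doses, leaving fewer pathways scorable. Therefore, start with 13 µL of 25 mM triethylammonium bicarbonate and no DDM. This reasoning does not extend to plastic tubes, and laboratories report mixed results, so compare five matched pieces with DDM against five without.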